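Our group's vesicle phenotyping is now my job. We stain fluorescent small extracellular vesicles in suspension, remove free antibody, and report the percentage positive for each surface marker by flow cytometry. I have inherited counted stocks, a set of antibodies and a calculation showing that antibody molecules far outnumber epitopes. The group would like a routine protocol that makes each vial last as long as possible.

My first thought is to quarter the reaction at the same antibody concentration. But with vesicle number fixed, that can cut apparent CD63 positivity about fourfold while leaving CD81 and CD9 alone. Doubling the concentration may not repair it, so neither the calculation nor a flat titration would protect me.

For 10^7 vesicles, I will start CD63 at 10 µg/mL in 100 µL, with CD81 at 5 µg/mL and CD9 at 2.5 µg/mL in 25 µL each. These values rest on one melanoma line and one antibody per marker, so I must check mine.

For every antibody, I will cross 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles in both volumes, using isotypes at each dose. I want the cheapest condition whose percentage positive does not rise with more volume, fewer vesicles or more antibody.

If a marker needs the larger reaction, I can try reducing vesicles and volume together and confirm that the answers agree. Even 100 µL may leave some CD63 unlabeled.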